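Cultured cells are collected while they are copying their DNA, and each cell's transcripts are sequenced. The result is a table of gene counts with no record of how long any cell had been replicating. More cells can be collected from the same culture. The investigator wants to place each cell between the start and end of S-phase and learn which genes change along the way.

Replication doubles each region's copy number, so G1-corrected DNA coverage has two levels. Progress therefore equals 100 × replicated bins / analyzed bins. Measuring RNA from those same cells lets you fit expression smoothly against progress, between 10% and 90%, and order cells by the significant genes.

Borrowed markers lack this anchor. Seurat reads two negative scores as G1, which can capture most S-phase mouse embryonic stem cells, leaving S and G2/M to mark early and late S. Evidence across systems is thin, so derive your own markers and validate them independently.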